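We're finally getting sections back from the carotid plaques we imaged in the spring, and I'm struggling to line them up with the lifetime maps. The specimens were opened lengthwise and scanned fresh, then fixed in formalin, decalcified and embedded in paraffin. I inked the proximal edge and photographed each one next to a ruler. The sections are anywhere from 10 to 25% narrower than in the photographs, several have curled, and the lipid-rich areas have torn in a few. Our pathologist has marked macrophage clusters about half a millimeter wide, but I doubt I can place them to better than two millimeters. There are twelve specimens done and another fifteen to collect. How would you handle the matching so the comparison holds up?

I'd match by landmarks and relative position, then compare regions no smaller than your registration error. That shrinkage is normal for paraffin processing, but with 2 mm uncertainty, you can test whether macrophage-rich regions differ without claiming to resolve individual clusters.

For the twelve already done:

1. Locate each section lengthwise using the inked edge, block order and features such as the flow divider or calcifications.
2. Trace the luminal surface in QuPath or Fiji and express positions as fractions of its length, which handles curling and uniform shrinkage. Interpolate between shared landmarks where shrinkage is uneven.
3. Estimate your error from landmarks left out of the alignment. If it's 2 mm, use regions about 4 to 5 mm wide.
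4. Have the pathologist score macrophage area fraction, ideally with CD68, within the depth you probe, roughly 200 microns for UV excitation. Do both matching and scoring blind to lifetime.
5. Exclude regions with torn surfaces and report how many, since those losses will be mostly lipid-rich.

For the next fifteen:

1. Pin each specimen flat on cork before scanning, and fix it still pinned for 24 to 48 hours.
2. Place marker pins about every 5 mm along both edges, visible in the scan and photograph. Ink the holes in different colors after scanning, because inks can fluoresce.
3. Decalcify in EDTA, slice at the marks and photograph every cut face. Process the slices between sponges to limit curling.
4. Photograph the block face during sectioning and record each section's depth, giving you a reference from before any tearing or stretching.

Try this on two specimens first. Around 1 mm is a reasonable target, and if lipid cores still tear, tape-transfer frozen sections are a good fallback.

Analyze with specimen as a random effect and collection batch as a covariate. Finally, repeat the analysis with the alignments randomly shifted by your measured error. If the association survives, you have a strong answer for reviewers.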